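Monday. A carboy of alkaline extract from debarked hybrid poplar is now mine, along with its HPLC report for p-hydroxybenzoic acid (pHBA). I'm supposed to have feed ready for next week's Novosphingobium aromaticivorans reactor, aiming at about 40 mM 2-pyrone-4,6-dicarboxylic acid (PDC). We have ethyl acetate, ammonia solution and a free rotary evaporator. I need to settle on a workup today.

My instinct is to drop to pH 2 and evaporate the extract to an oil. But then I'd have to neutralize every acid that came across. At perhaps four ammoniums per pHBA, a 45 mM feed would carry 180 mM, far past the roughly 100 mM where these cells begin struggling. A few bonus aromatics wouldn't rescue that.

I'll set the liquor to pH 5.5 instead and shake it twice with its own volume of solvent, saving the aqueous layer to check losses. Next I'll pull the pHBA back into many small portions of plain water until little more emerges, concentrate to 75 mM and neutralize with ammonia.

The deciding measurement is ammonium divided by pHBA. If it's close to one, 45 mM substrate plus a provisional 0.6 equivalents from pH control puts me around 75 mM ammonium. If it's much higher, I'll repurify.

I'll include 50 mM glucose and portion the feed so reactor pHBA never reaches 20 mM. Ammonium isn't firmly established as the only culprit, so I'll watch for protocatechuate even with a good ratio.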